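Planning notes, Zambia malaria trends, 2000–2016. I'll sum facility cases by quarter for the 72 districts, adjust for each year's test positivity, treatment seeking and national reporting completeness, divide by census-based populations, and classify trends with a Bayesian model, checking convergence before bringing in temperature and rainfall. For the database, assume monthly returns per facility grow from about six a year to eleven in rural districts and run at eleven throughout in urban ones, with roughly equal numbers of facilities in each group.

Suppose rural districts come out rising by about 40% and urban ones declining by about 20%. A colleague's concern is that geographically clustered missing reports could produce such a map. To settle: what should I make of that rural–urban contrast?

Let's hold true incidence flat everywhere and see what our pipeline produces. A constant rural reporting shortfall would mainly distort levels, but here the shortfall shrinks over time. Going from six returns to eleven multiplies recorded rural cases by 1.83, while urban counts stay unchanged.

We do adjust for completeness, but with one national figure. With equal facility numbers, the national average rises from 8.5 returns to eleven, a factor of 1.29. Dividing both groups by that gives us 1.42 for rural districts and 0.77 for urban ones. We have undercorrected one and overcorrected the other, creating a 42% rise and a 23% fall from nothing.

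Could the missing months have held few cases? That would shrink the rural artefact, but we have no reason to assume it, and the false urban decline would remain. Good convergence would not reveal either bias.

So our colleague's mechanism accounts for essentially the whole contrast, and the likeliest reading is little real change in either group. We should adjust by district and quarter, or impute missing facility-months with seasonality, then compare against consistently reporting facilities. Only a contrast that survives is worth relating to temperature and rainfall.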